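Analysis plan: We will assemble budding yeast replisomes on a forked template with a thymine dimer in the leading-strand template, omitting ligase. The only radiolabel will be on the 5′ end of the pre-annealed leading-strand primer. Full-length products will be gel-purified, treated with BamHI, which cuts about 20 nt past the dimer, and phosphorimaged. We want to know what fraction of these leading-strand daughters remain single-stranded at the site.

We will divide the resistant signal by the total of cut and resistant signal, with an undamaged template confirming complete digestion. Resistance can mislead when labelled nucleotides are incorporated into both daughters, because some unligated lagging-strand daughters survive a cut this close to the lesion and inflate the count. Here the label sits only on the leading-strand primer. Any surviving lagging-strand daughters are invisible, whatever lets them survive. We will therefore use the single digest and report the resistant fraction directly.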